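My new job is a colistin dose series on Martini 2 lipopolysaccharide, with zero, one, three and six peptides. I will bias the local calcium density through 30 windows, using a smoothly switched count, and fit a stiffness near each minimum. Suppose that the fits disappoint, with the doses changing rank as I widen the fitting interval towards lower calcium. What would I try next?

People would first blame jumps in an integer ion count, but mine is smoothly switched. I am more struck by fitting one curve across a range over which the material might become something else. A single stiffness describes a single state. If each sample crosses into another state at its own point, widening the interval takes in a different mixture for each.

I know that Martini 2 allows this. Taking calcium away can freeze the sugars, ions and water of the headgroup region, and the more colistin there is, the less depletion it takes. My six-peptide fit would pick up frozen windows first and probably look too stiff. Hunting for the tidiest interval could leave me claiming that colistin hinders displacement when it may help.

My next move, then, is to locate freezing in all the windows before fitting again. I will take the final microsecond of each and map calcium, core and headgroup water separately, watching for blur turning into fixed spots. From the same frames I will plot mean lipid A phosphate fluctuation against calcium density, with the unbiased bare membrane as my reference. Where the fluctuation drops and the maps sharpen, I will mark that dose's onset.

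I will refit over one interval that is mobile at all four doses, remembering that this is no proven correction. If none exists, I will report that these profiles cannot distinguish displacement from freezing.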